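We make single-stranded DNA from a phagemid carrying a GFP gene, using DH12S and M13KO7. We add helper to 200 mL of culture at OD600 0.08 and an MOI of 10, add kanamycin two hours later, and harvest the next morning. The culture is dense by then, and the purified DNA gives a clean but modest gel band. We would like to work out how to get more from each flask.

Start from where the DNA comes from. Only infected cells secrete particles, and the number present when helper arrives is N = OD600 × 8 × 10⁸ × volume in mL.

With ideal random adsorption, the infected fraction is 1 − exp(−MOI). This is already 95% at MOI 3, so extra helper has almost nothing left to infect.

If descendants kept producing equally, overnight growth would make up for a small N. With DH12S and M13KO7 it does not, possibly because production fades over divisions, although that is unproven. Yield therefore tracks N × [1 − exp(−MOI)], reaching a plateau near OD600 0.6.

Your flask holds about 1.3 × 10¹⁰ cells at infection. At 0.6 it would hold 9.6 × 10¹⁰, so expect several times more DNA. Grow all 200 mL to that density and add 3N, about 3 × 10¹¹ pfu. Do not dilute afterward, since that can abolish the yield.

Results from other labs are mixed, so check by infecting at both densities at one MOI and comparing digested particles from equal volumes on a gel.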